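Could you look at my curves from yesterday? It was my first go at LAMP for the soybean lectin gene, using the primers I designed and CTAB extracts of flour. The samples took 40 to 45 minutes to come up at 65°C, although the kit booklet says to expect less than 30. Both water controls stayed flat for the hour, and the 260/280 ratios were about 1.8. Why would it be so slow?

I can't see the curves here, but my best bet is a slow primer set, especially if it lacks loop primers, which often halve the time. Check that you have 1.6 µM each of FIP and BIP, 0.2 µM F3 and B3, and 0.4 to 0.8 µM loops.

Next comes inhibition by CTAB, ethanol or polysaccharides, which 260/280 won't reveal. Run an extract neat, at 1:5 and at 1:25, alongside clean soybean DNA. If dilution speeds it up, dilute routinely or column purify. If only the clean DNA is fast, check your input, aiming for 10 to 50 ng.

If everything is slow, try 61 to 67°C and preheat the DNA alone at 95°C for five minutes, then chill it. Failing that, screen two or three new sets or a published one. Shorter inner primers may misfold less and run faster, so you could also test yours at 65°C with both F1c and B1c trimmed from their 5′ ends to several lengths between 12 and 17 bases.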